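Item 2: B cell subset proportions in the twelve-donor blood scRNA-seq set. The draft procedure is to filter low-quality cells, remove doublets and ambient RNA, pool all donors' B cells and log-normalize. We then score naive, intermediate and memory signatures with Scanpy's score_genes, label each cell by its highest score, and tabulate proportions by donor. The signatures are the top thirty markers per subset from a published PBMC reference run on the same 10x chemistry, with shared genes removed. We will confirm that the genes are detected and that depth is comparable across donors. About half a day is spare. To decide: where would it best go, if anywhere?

Matching chemistry, ambient RNA removal and the planned detection and depth checks cover the main technical reasons that a signature might transfer badly. Pooling also puts all twelve donors on a common scoring basis. None of this establishes that the three scores can be compared with one another, which is what taking the highest requires.

The score_genes function subtracts the mean expression of expression-matched control genes from the mean of the signature. It does not scale the result or calibrate it against cell identity. Each list therefore has its own spread and baseline, and the controls depend on the pooled cells. A signature with strong, abundant markers can outvote one with sparse markers, while a subset that dominates the pool raises the baseline against which its own markers are judged. Intermediate cells are especially exposed, since they share features with both neighbors and removing shared genes may leave them a weak list. Every cell still receives a label, so the table could look plausible while being systematically wrong. Standardizing the scores would not settle this, because it would make rare and common signatures equally variable regardless of the biology.

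Whether the bias is large here is unknown, but it bears directly on the reported proportions and can be examined in a few hours. Clustering uses broader expression structure and does not depend on ranking these three scores. Naive groups should show TCL1A, IGHD and FCER2, memory groups should show CD27 and often switched isotypes, and intermediate groups should retain IgM and some IgD alongside memory features.

Spend the half day clustering the B cells, annotating them by those markers and cross-tabulating the result against the score labels for each donor. If disagreements are confined to boundaries and barely move the proportions, keep the draft procedure. If coherent groups are misassigned, replace the highest-score rule with label transfer from the annotated reference.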